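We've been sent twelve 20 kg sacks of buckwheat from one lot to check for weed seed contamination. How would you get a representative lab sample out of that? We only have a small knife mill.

I'd sample all twelve sacks, combine the portions, and divide the grain down unground. Weed seeds are counted or weighed whole, so you may not need the mill at all.

Take about 200 g from the top, middle and bottom of each sack with a slotted grain spear, giving roughly 7 kg. Reach right to the bottom, because small seeds settle. Without a spear, pour each sack into a clean bin and pass a scoop through the stream at regular intervals. Keep any damaged or noticeably different sack separate.

Mix the aggregate and halve it with a riffle divider, or cone and quarter it on a clean sheet, keeping the fines. Seal one half as a reserve. Weigh the other, sieve it, and sort every fraction on a white tray under a magnifier. Report each species as seeds and grams per kilogram. Sieving alone won't do, as Datura seeds are close to buckwheat in size. Finding none in 3 kg only shows there is less than about one seed per kilogram at 95% confidence, assuming good mixing, so sort more if your limit is tighter.

If you also need tropane alkaloids, mill the entire laboratory sample, with any picked seeds returned. One Datura seed can put a kilogram over the limit, so grinding a small scoop gives a hit or miss result. Run batches of 100 to 200 g, or whatever your mill handles, in short bursts to limit heating, until the flour passes a 0.5 to 1 mm sieve. Regrind the oversize, then combine and mix everything thoroughly in a half-full lidded bucket, since only one batch may contain the seed. Analyze duplicate 10 to 20 g portions, and regrind and remix if they disagree.

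For an official or disputed result, check the prescribed sample masses first, and consider sending the whole aggregate to a lab with a larger mill.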